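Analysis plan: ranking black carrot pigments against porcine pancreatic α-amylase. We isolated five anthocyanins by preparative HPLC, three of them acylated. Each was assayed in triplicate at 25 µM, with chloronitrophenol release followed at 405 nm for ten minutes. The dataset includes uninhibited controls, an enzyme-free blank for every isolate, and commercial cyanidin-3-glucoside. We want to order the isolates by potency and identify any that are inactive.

No isolate will be declared inactive from absorbance alone. Even HPLC-purified black carrot pigments can inflate apparent product release enough to erase the expected 10–25% inhibition. Co-purified compounds may enhance chloronitrophenol's absorbance, which product-free blanks would miss, although this is unproven. Rates matching the control will count as inconclusive, and faster rates as a warning.

We will resolve these by single-injection isothermal titration calorimetry:

1. Equilibrate 1 mM substrate (S0) at 37 °C, alone and with each isolate or the reference at 100 µM.
2. Inject enzyme to about 5 nM, and record baseline-corrected power P(t) until it returns to baseline.
3. Integrate for cumulative heat Q(t) and total heat Qtot, confirming that Qtot resembles the control's.
4. Plot v = S0 × P(t)/Qtot against S = S0 × (1 − Q(t)/Qtot), comparing rates at equal S.
5. Repeat at 25 µM. If only calorimetry detects inhibition there, it determines the ranking.

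Findings differ between laboratories, so the last step tests whether masking affects our isolates. We will report an order without inhibition constants.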